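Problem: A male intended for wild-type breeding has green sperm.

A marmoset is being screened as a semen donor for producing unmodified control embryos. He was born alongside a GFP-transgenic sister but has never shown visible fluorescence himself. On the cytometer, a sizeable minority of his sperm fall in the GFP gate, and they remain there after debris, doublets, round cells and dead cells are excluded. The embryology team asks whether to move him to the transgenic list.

Action: Genotype him before reclassifying him. Littermates exchange blood stem cells, and a carrier's non-transgenic brother can have roughly a third of his sperm score positive without detectable transgene in their DNA. Evidence for this is sparse, so no percentage serves as a cutoff. Blood and untreated skin also mislead, because they contain his sister's cells. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days. Test these and his sperm by transgene PCR, with host-gene, positive and negative controls. If both are negative, expect no transmission despite the glow.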